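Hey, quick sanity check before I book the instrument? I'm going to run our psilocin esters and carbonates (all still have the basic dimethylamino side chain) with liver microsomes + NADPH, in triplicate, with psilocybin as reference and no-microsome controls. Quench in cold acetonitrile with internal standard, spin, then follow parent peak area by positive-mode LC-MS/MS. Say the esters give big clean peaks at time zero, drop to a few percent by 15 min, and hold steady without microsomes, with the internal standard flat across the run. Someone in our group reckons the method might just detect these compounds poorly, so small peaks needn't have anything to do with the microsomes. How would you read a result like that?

I'd read that as real, rapid microsomal turnover of the esters. Poor detection would make the time-zero and no-microsome peaks small too, and yours are big and clean. Each compound is compared with its own starting signal, the flat internal standard argues against drift or general ion suppression, and that dimethylamino group should ionize well in positive mode.

A few percent left at 15 minutes means a half-life of roughly 3 minutes, assuming first-order loss, so include some early time points if you want to rank them. Esterase cleavage to psilocin is the likeliest route, though parent loss alone doesn't identify it. Go ahead and book the instrument.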